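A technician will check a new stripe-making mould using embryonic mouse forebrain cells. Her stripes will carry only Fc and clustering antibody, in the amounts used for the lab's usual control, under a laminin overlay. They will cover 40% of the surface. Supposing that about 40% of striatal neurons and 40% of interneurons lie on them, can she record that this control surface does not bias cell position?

Cells without a preference distribute in proportion to area, so the expected on-stripe fraction is stripe area divided by total area, here 0.40. Dividing each population's observed fraction by this gives about one, meaning no enrichment.

With a guidance cue present, that ratio can conceal a response: striatal neurons spread evenly on 10 µg/mL EphB1-Fc yet accumulate on a heavier, more antibody-rich coating. Her stripes contain no cue whose dose could be too low, and her claim concerns only this surface. She should record no positional bias and use the control.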